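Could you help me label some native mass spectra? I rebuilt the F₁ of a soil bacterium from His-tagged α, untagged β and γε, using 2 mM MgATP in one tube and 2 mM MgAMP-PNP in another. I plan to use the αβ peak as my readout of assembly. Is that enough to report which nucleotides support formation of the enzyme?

These peaks arise as α and β pair up and the pairs collect on γε. Adding the last pair appears to be the most easily disturbed step, so dimers do not prove that rings formed. AMP-PNP can stop at α₂β₂γε even when hydrolysis is unnecessary.

Add ADP, ATPγS and nucleotide-free tubes. Calculate the mass of γε plus one, two and three pairs, counting tags, and report each tube's largest complex. A missing ring counts only if ATP shows one at the same settings. Other labs' findings are mixed, so test each ligand on your enzyme.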